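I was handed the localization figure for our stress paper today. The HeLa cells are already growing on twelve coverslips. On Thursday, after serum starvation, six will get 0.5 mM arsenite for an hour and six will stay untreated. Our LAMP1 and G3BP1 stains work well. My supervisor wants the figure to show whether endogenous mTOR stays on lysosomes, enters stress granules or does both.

I need two mTOR antibodies to answer this. With 7C10 alone, I would see lysosomes and might call the granules empty. With sc-1549-R alone, I would see granules and might think mTOR had abandoned lysosomes.

Both are rabbit, so I will use matched coverslips in each condition, pairing Cell Signaling 7C10 with LAMP1 and Santa Cruz sc-1549-R with G3BP1. All will get paraformaldehyde and Triton. Two more per condition will go to Raptor, because it can depart for granules while lysosomal mTOR stays put.

I will divide the signal within each marker mask by the surrounding cytoplasmic signal and give each antibody its own graph. A pie chart of total mTOR would be meaningless, since the two intensity scales are unrelated. I expect bright lysosome clusters near the nucleus, so the markers must decide what counts as a granule.

Support for this antibody difference is only qualitative, so I will also plate cells for mTOR knockdown. That will test whether each signal is real, although it cannot uncover anything an antibody misses.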